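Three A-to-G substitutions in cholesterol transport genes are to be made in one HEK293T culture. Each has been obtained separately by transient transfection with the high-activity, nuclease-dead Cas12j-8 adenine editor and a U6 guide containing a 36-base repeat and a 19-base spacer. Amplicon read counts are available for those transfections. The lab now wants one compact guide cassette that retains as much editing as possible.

Most people would first put tRNAs between the guides, reasoning that RuvC-dead Cas12j cannot cut its array apart in vitro.

Consider what generates the counts. The edited fraction, E, is edited reads divided by total reads at a given base. It reflects editor activity, guide dose and guide usability. Holding editor and total guide DNA constant gives:

E(array)/E(single) = E(mixture)/E(single) × E(array)/E(mixture).

Here, the mixture contains all three single-guide plasmids. The first factor reflects sharing dose and editor. The second reflects joining the guides into one transcript.

If RuvC processing were essential in cells, that second factor would approach zero for a bare array. Instead, expect editing roughly comparable to single guides, leaving little for tRNAs or ribozymes to rescue.

So build U6, three consecutive repeat-spacer units and a terminator. The insert is about 3 × (36 + 19) + 7 = 172 bases before cloning ends. Measure both factors in replicate, since few spacer combinations have been tested. Consider processing elements only if the second falls reproducibly below one.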